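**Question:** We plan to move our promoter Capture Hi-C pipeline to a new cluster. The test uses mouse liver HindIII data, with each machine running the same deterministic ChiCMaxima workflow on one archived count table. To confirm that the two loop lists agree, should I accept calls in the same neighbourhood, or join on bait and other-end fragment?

**Best answer:** You're comparing finely located peaks from separate runs, which can mislead when each run samples a broad signal sparsely, because chance moves the summit. Between good Capture Hi-C replicates, ChiCMaxima may match under 10% of calls exactly. Labs' results vary, so with replicates you would check nearest-call distances and choose a tolerance, typically 20 kb.

But that wandering needs two independent samples of molecules, and both your machines read one table. The same deterministic calculation should return the same fragments. Accepting neighbours could even hide an off-by-one indexing bug.

Join on bait and other-end fragment, expect complete agreement, and trace any mismatch to the software or its configuration.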